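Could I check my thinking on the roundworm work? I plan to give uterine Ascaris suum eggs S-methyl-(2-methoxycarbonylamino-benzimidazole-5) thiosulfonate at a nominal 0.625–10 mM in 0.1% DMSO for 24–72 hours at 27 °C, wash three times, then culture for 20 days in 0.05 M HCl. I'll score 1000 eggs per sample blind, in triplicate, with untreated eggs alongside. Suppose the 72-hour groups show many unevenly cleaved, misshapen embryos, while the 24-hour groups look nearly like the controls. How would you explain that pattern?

My first question is what separates the treated eggs from the untreated ones besides the drug. One difference is DMSO, whose exposure also lengthens from 24 to 72 hours, so any solvent damage would not cancel and could mimic this pattern. But it would have to disrupt cleavage in many eggs at just 0.1%, a level that unprotected cells generally tolerate, and Ascaris eggs have an exceptionally resistant shell. I find that very unlikely. Giving the controls the same DMSO, incubation and washes would cheaply confirm it.

I also wonder what dose the eggs really see. A benzimidazole carbamate is unlikely to dissolve fully at these concentrations in almost pure water, so the nominal doses may give similar dissolved levels. That could flatten the dose response, but it would not undermine the effect of duration. Particles surviving the washes could prolong exposure, although the nearly normal 24-hour groups argue against much effective carryover.

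I would therefore read the pattern as a real, time-dependent drug effect. The compound carries the carbendazim core, so it probably binds beta-tubulin and disturbs the mitotic spindle, giving unequal blastomeres and misshapen embryos. Uterine eggs start uncleaved and take roughly two to three days to begin dividing at 27 °C. A 24-hour exposure allows little drug through the shell and ends before cleavage, whereas 72 hours allows more accumulation and overlaps the first divisions. Both probably contribute, and the morphology supports a tubulin mechanism without proving it.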